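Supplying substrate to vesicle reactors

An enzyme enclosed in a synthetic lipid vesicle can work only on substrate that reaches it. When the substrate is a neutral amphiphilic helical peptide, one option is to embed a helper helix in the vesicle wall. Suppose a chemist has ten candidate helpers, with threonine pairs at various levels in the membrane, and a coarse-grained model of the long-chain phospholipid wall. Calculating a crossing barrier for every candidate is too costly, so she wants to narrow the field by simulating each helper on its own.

A helper can disturb the wall in two ways. Polar residues partway into the membrane draw in water, producing wet disruption. Those near the midplane lower the density of lipid tails without admitting water, producing dry disruption. Because tail depletion also eases crossing, the barrier generally continues to decline with depth after hydration has passed its peak. Water penetration and thinning therefore undervalue central designs, and the tails must be counted directly.

Begin by simulating each candidate and a wholly hydrophobic reference in identical bilayers, with replicas, for a microsecond or more. Exclude candidates that abandon the transmembrane orientation.

The decisive quantity is T, the mean number of tail beads no more than 2.0 nm from the helix laterally and 0.5 nm from the membrane center vertically. Its companion, W, is the mean number of water beads within 2.5 nm laterally and 2.0 nm vertically, examined leaflet by leaflet as well when residues are off center. For a long-chain lipid, recheck these cutoffs against the wall's density profiles. Then calculate both differences:

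Dry disruption = T(reference) − T(design)

Wet disruption = W(design) − W(reference)

Plot each against residue depth with replica errors, as the signal may amount to a few percent of the count. Order the candidates by dry disruption and use wet disruption to distinguish near equals. Where the data cannot decide, choose the deeper residues, and never eliminate a central design for lack of water.

The resulting order is provisional, since the evidence covers few conditions and laboratories disagree. Test it by calculating barriers for the shortlist, with the wettest candidate as a contrast. For a single substrate, the free-energy difference between its transmembrane and adsorbed states is a cheaper check, though it cannot compare different substrates. Neither count reflects direct attraction between helper and substrate, and the order may not carry over to charged, nonhelical or pore-forming peptides.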